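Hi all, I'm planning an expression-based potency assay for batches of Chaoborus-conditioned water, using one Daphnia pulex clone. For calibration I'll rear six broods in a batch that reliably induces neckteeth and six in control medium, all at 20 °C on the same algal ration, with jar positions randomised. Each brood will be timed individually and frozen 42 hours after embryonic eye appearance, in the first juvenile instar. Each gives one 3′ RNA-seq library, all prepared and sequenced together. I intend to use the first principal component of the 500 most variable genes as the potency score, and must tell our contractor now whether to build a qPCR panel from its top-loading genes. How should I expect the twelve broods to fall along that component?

There are twelve libraries from one clone, and the first component will follow whichever coordinated programme varies most among them. It has no knowledge of treatment. Reliable neckteeth show that the water is active, but they arise from a small patch of tissue, while the RNA comes from whole animals.

Temperature, ration and jar position are controlled, and joint library preparation makes a technical split unlikely. Conditioned water also carries bacteria and excreted nitrogen, but I expect modest nutritional effects in newborns still drawing on yolk. Using 3′ counts loses isoform detail without obviously favouring either group.

Freezing at 42 hours standardises age, but it also samples a particular point in a moult cycle. The first instar lasts only about a day at this temperature, and within it the animals must finish one cuticle and build the next. Large sets of cuticle and chitin genes should rise and fall steeply within hours. Eye pigment appears gradually, and broods develop at slightly different rates, so individual timing will probably still leave differences of an hour or more in moult phase.

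Pooling a brood supplies enough RNA, but siblings develop nearly in step, so their shared timing error is preserved. Selecting the 500 most variable genes then favours precisely those steeply changing transcripts. Against them, the kairomone response is likely to involve fewer genes and smaller changes.

The cue could itself shift development and pull the groups partly apart. Even then, the score would be reading developmental timing, and anything that slowed the animals could pass for a change in potency. A panel of the top-loading genes would inherit that weakness.

I expect the twelve broods to spread along the first component mainly by moult phase, with induced and control broods intermingled rather than forming two groups of six. I would tell the contractor not to build the panel from that component. When the libraries arrive, my one check would be whether its scores overlap between treatments and its loadings are dominated by cuticle and moulting genes. I am fairly confident of the overlap, and more confident that ordering now is premature.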